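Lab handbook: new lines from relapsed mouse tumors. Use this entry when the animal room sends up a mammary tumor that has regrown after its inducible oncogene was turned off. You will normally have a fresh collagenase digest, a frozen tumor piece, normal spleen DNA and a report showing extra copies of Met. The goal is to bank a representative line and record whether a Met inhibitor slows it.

1. Plate in inducer-free DMEM containing 10% serum, 1% glutamine stock, 1% penicillin/streptomycin, 10 ng/mL EGF and 5 µg/mL insulin. Omitting inducer keeps the transgene off.

2. **Add 250 ng/mL hepatocyte growth factor (HGF) immediately.** Extra receptors can still need the ligand that stroma supplied, and the other supplements may not replace it.

3. Keep one small flask without HGF. Support for the requirement is thin and other labs' findings vary, so check your own cells.

4. Measure Met by qPCR in the tumor and early passages, normalizing to a reference gene and spleen. A drop warns that the culture has drifted.

5. Bank cells, then find the lowest HGF dose that maintains growth and amplification, because the starting dose is not optimized.

6. Run vehicle and 500 nM crizotinib for three days, each with and without HGF, alongside a non-amplified line. Compare log2(final count/starting count) within each medium. Never score resistance against a stalled control, since ligand starvation can hide the drug's effect.

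7. Blot phospho-Met to confirm that HGF raises it and crizotinib lowers it.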